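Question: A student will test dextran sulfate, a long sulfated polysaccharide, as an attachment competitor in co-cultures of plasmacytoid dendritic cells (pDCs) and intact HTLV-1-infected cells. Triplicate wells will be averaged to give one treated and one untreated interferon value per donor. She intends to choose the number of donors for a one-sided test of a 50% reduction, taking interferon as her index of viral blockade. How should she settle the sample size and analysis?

Model answer: Counting wells as independent replicates is a common fault, but averaging per donor avoids it.

Her calculation, however, fixes the direction in advance for a multivalent reagent acting on matrix-bound particles. Where the intended target is covered, such a reagent's main effect may be to cross-link surfaces, reversing the expected sign.

Dextran sulfate might couple the infected cells' viral biofilm to pDCs. A test confined to decreases would miss the resulting rise, however many donors she recruited.

Heparin, a similarly charged polymer, increases contacts and interferon in this system without a detectable effect on transmission, probably through such coupling. The evidence is limited, and for dextran sulfate this is only a suspicion. She should pilot several doses, measuring conjugates at 4–5 hours and interferon at 20–24 hours, with a TLR7 agonist control for altered responsiveness. She should then use the variability of within-donor differences to size a two-sided paired test. Contacts and interferon should be separate endpoints, and any claim of blocked transmission needs its own reporter T cell experiment.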